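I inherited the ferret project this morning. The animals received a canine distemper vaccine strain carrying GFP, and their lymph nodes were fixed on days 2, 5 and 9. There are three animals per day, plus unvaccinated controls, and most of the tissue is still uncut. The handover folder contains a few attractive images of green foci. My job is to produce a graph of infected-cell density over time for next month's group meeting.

Ordinarily I would segment the green cells, but that assumes an infected cell is as likely to glow on day 9 as on day 2. The assumption fails for GFP rabies vaccine in fox tonsils. There, nucleoprotein (N) matches GFP on day 1, but later some heavily stained cells are not green, probably because N inclusions outlast soluble GFP. If that happens here, my graph will exaggerate clearance. Insisting on both markers would lose the very same cells.

The fox evidence is thin, and this is another virus and tissue, so I need to compare the markers across all three days.

First I'll take slices of about 150 µm at regular intervals through each node and stain with an antibody to distemper N, a far-red secondary and Hoechst. If I clear them, I must check that GFP survives. I can't assume anti-GFP would rescue the count, since that is untested.

Next I'll tile the slices and find foci with the green channel hidden. Otherwise I would only visit places that still glow. Then I'll collect the three channels sequentially, finely enough to resolve inclusions.

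Unvaccinated nodes and secondary-only slices will give me the N threshold. Any nucleated cell with cytoplasmic N above it counts, and I attach its GFP status afterward. Nodes are full of macrophages, so I should look for real inclusions in N-only cells and flag debris or signal restricted to phagosomes. Green cells without N need checking for autofluorescence or poor staining depth.

For each ferret I'll list double-positive, N-only and GFP-only cells. Density is the first two added together over everything I surveyed, blank regions too.

Finally I'll graph N density, GFP density and the share of N-positive cells lacking GFP. If that share stays negligible, green counts will do. If it climbs, I report the N curve, noting that lingering antigen doesn't prove virus production.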